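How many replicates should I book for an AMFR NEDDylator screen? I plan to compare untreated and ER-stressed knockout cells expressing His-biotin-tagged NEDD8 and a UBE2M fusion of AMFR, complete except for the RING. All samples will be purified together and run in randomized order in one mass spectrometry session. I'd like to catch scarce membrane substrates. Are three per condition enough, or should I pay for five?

**Best answer:** Batch effects would normally come first, but joint processing and randomization address them.

Your power calculation assumes that the least altered construct supplies a usable signal. Sometimes the portion you preserve prevents the rest from functioning, and cutting deeper releases it. Structural biologists see shortened RNAs lose their native fold and then regain it with further shortening, probably because mispairing ends have been removed.

Your fusion, with its membrane region intact, resembles the insufficiently shortened RNA, although its own mechanism is unproven. RING-deleted AMFR is expressed but transfers very little NEDD8. Five replicates would mostly measure background, and you might conclude that stress changes nothing.

Postpone the booking and add two cytosolic fusions, CUE alone and CUE through G2BR. These label even the membrane-anchored substrate FAF2. Pilot all three against unfused AMFR, and keep those that raise total NEDD8 conjugates and modify FAF2. Then run a small purification series with an active fusion, and use its variability to choose between three replicates and five.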